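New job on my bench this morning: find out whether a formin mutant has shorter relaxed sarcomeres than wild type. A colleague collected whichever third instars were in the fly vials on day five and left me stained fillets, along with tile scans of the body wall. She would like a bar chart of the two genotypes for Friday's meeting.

A quick chart could show a shortening defect when the mutants are merely less grown, since sarcomere length tracks size within this instar. I need to compare equally long fibres.

I'll trace only VL3, end to end, and graph spacing against that length for each genotype. Not every lab sees the same trend, so I should look at ours. Then I'll commit to an interval both groups populate, probably 400–500 µm, and confirm that their lengths balance within it. Friday's chart gets per-larva averages from those fibres, with the number left out stated underneath.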